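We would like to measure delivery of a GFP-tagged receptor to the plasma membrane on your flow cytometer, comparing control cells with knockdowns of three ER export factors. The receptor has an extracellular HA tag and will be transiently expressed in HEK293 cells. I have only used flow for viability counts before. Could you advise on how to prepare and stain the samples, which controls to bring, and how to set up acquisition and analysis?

The simplest approach is to stain surface HA on intact cells and use GFP to measure total receptor. Transfect the receptor 48 hours after siRNA and harvest 24 hours later, saving some cells to confirm knockdown.

Lift with PBS containing 2 mM EDTA, since trypsin can cleave the receptor. Stain about 500,000 cells in 100 µL PBS with 2% serum and Alexa Fluor 647 anti-HA for 30 minutes on ice, starting at 1:200 and titrating in a pilot. Wash twice, resuspend in 300 µL with DAPI, filter, and bring them cold.

For controls, bring non-targeting siRNA cells, untransfected cells with and without antibody, and single-color samples: unstained transfectants, stained cells expressing an HA-only surface protein (or antibody capture beads), and DAPI-stained, partly heat-killed cells. Brefeldin A, added as expression begins, provides a useful export-block control.

Use the 488, 640 and 405 nm lasers, setting voltages so that the brightest control cells stay on scale, then leave them unchanged. Gate on cells, singlets and DAPI negatives, and collect at least 10,000 GFP-positive events, including the brightest and those without HA signal.

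Compare background-subtracted median HA/GFP ratios separately in low, medium and high GFP gates, across three independent experiments. Set the gates on the control, with its top fifth as high, and apply them to every sample. A partial loss of export capacity may show mainly under heavy cargo load, so a single window or pooled median could miss it. This assay measures steady-state surface levels, which also reflect endocytosis, so follow up hits with a synchronized release assay such as RUSH to measure delivery rate.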